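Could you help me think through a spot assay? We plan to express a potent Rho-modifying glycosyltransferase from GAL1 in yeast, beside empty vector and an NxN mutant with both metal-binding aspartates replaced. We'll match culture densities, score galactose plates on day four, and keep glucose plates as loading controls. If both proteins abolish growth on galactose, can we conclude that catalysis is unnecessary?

Most people would worry about unequal inocula, but your matched densities take care of that. I'm more concerned that you count two things as zero without measuring either. Suppression often leaves a fraction behind, and a fraction of something large can look like a full effect. In reaching experiments, people told to stop compensating deliberately for a rotated cursor probably keep aiming a little, and when their strategy is large, that remnant passes for improved unconscious learning.

Your supposed zeros are the mutant and the repressed promoter. Induction could make enough of a feeble enzyme to stop growth, so you would wrongly dismiss catalysis.

Equal inhibition on galactose therefore doesn't show independence from catalysis. With these enzymes, even NxN can prevent growth there, while wild type already inhibits on glucose, probably through promoter leak. Treat glucose as your low-expression experiment. Grow fresh transformants in selective glucose medium, adjust to OD600 1.0, and spot 4 µL of fivefold dilutions on both sugars. After three to five days at 30°C, read glucose first, against the vector. If only wild type grows poorly, that supports catalytic dependence, even when both fail on galactose.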